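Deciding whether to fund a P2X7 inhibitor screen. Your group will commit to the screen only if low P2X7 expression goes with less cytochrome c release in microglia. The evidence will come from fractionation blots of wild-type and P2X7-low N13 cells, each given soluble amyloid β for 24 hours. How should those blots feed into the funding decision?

Comparing cytosolic bands, the customary choice, could cancel the screen wrongly. Wild-type cytosol contains slightly less cytochrome c, although wild-type mitochondria lose about a third more. Shedding in microvesicles probably explains this, but injury could too, and P2X7 control of export is unproven.

Measure the mitochondrial fractions against each line's untreated control. A sensible first calculation is 100 × (1 − treated/untreated), normalised to VDAC if that stays constant. Degradation or lower synthesis may account for some loss. Base the funding decision on whether the variant's mitochondria lose less.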